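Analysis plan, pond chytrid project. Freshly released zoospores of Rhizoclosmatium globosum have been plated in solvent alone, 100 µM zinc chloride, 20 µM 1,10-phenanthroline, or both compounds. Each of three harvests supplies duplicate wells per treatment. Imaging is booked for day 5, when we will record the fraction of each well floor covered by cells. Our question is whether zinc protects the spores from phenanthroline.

A verdict on day 5 could wrongly dismiss zinc, because spores kept alive but arrested cover about as little area as dead ones. We will therefore image on day 5, give every well medium without chelator or added metal, check that spores remain, and image again on day 9. On each date, protection equals coverage in combined wells minus coverage in identically handled chelator-only wells. An advantage confined to day 9 will be reported as preserved ability to recover. This may not occur in every species, but we will finish the schedule even if nothing has grown.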